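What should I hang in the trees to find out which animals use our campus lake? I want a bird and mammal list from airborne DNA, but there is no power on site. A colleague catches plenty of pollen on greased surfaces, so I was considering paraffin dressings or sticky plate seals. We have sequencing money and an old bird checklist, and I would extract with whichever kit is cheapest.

Use dry sterile cotton gauze together with DNeasy Blood & Tissue, and treat those as a single choice. Expect roughly twice the taxa that paraffin gauze gives at its best. Put the same cotton through Zymo Quick-DNA and most of that advantage may vanish, while bead-beating kits such as PowerSoil Pro tend to do worse still.

Your colleague needs particles to stay put, whereas you also need their DNA to come off and amplify. Paraffin might hinder extraction or PCR, though that explanation is unconfirmed. Skip plate seals altogether, because they give bands of assorted wrong sizes that resist the usual fixes.

1. Fix gauze squares about 7.5 cm across to decontaminated steel rings, open to both falling and windblown dust.
2. Hang more than twelve from branches if you can. A handful may miss half of what a larger set would find.
3. Retrieve them after two days and freeze at −20°C.
4. Extract each square whole to minimise handling. Lyse for one hour with no bead beating. Elute twice with 50 µL, waiting five minutes before the first spin.
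5. Run a mammal primer pair with a human blocker, plus a general vertebrate pair, since each finds many animals the other misses. Begin at 40 cycles, tune until you get clean bands of the right size, and pool triplicate reactions for sequencing.
6. Count wild taxa per collector and draw an accumulation curve, adding collectors while it rises. Tally domestic animals separately, since even poor workflows pick them up. DNA concentration won't tell you how rich a sample is.

Detections are patchy, so a checklist bird that you miss may still be there. The evidence is also limited, and collector area and mounting may explain some of cotton's edge. To check at your lake, hang equal-sized alternatives together and randomise them among kits.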